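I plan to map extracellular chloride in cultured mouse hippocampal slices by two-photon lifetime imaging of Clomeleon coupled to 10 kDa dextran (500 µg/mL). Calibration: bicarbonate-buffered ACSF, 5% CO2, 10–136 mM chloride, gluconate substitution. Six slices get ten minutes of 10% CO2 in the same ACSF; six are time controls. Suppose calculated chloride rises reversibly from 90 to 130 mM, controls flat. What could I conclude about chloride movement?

Clomeleon reports chloride through quenching of its YFP acceptor, which reduces energy transfer and lengthens the CFP lifetime. Chloride binding is coupled to protonation of the YFP chromophore, so acidification increases the apparent chloride affinity and produces the same signal as added chloride. A single calibration therefore relies on constant pH, which is already a limitation in the neuronal cytoplasm for which the probe was developed. Attaching dextran does not remove that dependence.

Your treatment changes pH directly. Doubling CO2 at fixed bicarbonate lowers it by about 0.3 units, roughly doubling the proton concentration. Tissue responses may blunt this, but ten minutes is ample for a thin, perfused slice to acidify. As a rough estimate, if apparent affinity scales with proton concentration, a fall of only 0.15 to 0.2 units would make 90 mM read as 130 mM. The expected artefact is thus large enough to explain the whole result. It would also reverse on washout and be absent from the time controls.

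The 90 mM baseline has a related weakness. Slice interstitium is often more acidic than the bath, and chloride sensitivity is fairly shallow at these concentrations, so the absolute value is uncertain too.

You could not conclude that chloride moved. The likeliest reading is that the probe reported acidification, with any real chloride change unresolved beneath it. First, apply the same CO2 step to probe in cell-free ACSF at a fixed 90 mM chloride, where I would expect a similar or larger apparent rise. Then calibrate across both chloride and pH, and measure interstitial pH in the slices so that you can correct the lifetimes, or use a pH-insensitive chloride indicator. Doubling bicarbonate alongside CO2, with chloride and osmolarity matched, would also hold bath pH steady. Only a change surviving pH correction would support chloride redistribution.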